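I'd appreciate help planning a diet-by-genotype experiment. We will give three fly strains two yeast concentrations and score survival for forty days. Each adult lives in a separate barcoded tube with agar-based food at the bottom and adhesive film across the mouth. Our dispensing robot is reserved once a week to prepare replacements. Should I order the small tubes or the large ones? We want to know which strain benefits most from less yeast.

Order small tubes, and reserve the robot for Monday, Wednesday and Friday transfers of every group. Your tubes trap moisture just as sealed microplate wells do. The resulting droplets appear to cause deaths unevenly among strains, which could distort your diet comparison. Replacement every 2–3 days helps vulnerable strains, whereas roomier wells don't and may cost you old flies.

Seal only once the food is cool and its surface dry. This advice is extrapolated from plates, so check whether bodies are wet and whether daily mortality repeatedly climbs between transfers.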